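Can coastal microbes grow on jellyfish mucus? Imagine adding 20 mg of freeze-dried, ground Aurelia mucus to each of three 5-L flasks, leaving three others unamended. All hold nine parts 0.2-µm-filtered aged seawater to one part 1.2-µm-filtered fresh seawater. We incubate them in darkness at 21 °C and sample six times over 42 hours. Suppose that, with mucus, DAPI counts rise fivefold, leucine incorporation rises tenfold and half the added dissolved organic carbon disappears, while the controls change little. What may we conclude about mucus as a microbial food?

The carbon first passes through freeze-drying and grinding. These retain most nonvolatile organic matter but break up the gel, making it more accessible. In the flask, some dissolves and some may remain as particles outside the dissolved organic carbon measurement. Processing could therefore speed consumption, but it is unlikely to turn indigestible material into food, since the proteins and sugars remain chemically much the same.

Dissolved carbon can then enter cells, be respired, stick to the glass or aggregate. The last two routes would mimic consumption, and sticky mucus may lose some carbon this way. They cannot, however, produce five times as many cells and ten times the leucine incorporation. Those measurements independently show growth. Indeed, cells hidden in aggregates or on the walls escape counting, and leucine released from mucus dilutes the tracer, so both may understate the response.

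The new biomass could conceivably draw on seawater carbon, with mucus supplying only nitrogen or phosphorus. That would require a substantial usable background pool. Nine-tenths of the water is aged and depleted of readily usable carbon, while the fresh tenth brings little, so mucus is much the likelier source. The nearly unchanged controls also show that dilution, removal of most grazers and confinement did not cause the growth by themselves.

The supported conclusion is that coastal microbes passing a 1.2 µm filter can grow rapidly on Aurelia mucus, and that a substantial part of its dissolved carbon, up to about half in this incubation, is used within 42 hours at 21 °C. That carbon supports both respiration and biomass, so the loss is not a growth yield, and the remaining half is not necessarily resistant over longer periods. The rate applies to dispersed mucus with few grazers, and intact mucus in the sea may turn over at a different pace.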